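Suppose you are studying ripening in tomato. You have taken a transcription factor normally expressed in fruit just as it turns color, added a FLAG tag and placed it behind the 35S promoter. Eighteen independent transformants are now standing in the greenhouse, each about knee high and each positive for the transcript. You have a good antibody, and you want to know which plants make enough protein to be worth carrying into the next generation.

Most people would blot a leaf from each plant and throw out the blanks, and they might lose their best lines that way. The promoter supplies RNA almost everywhere, but protein survival can differ between organs. A leaf may destroy your factor nearly as fast as it makes it, and no extraction buffer restores what was gone before harvest.

So go where the native gene works. Keep the plants until they fruit, and for a few lines blot turning fruit beside leaf, with both tissues from untransformed plants. Then compare all eighteen at one stage in the tissue that gives a dependable band. That may include leaves. The evidence for this tissue effect is narrow, which is why you run the pilot.

To understand a blank leaf, you need living cells. Make protoplasts from that plant, give half 50 µM MG132 and half DMSO alone, and extract at zero, two and four hours. A band that emerges only with the inhibitor points to the proteasome. Finally, test the fusion by mutant rescue, because detectable protein can still be inactive.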